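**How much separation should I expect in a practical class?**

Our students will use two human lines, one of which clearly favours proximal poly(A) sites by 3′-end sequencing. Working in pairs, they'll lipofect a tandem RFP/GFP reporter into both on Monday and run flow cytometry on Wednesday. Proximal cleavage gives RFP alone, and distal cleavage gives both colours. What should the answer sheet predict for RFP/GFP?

**Best answer**

Your prediction comes from chromosomal genes, while the measurement comes from DNA that has just entered the cell. Differences between cell types can fade on such templates, and why is unknown. The proximal-favouring line may therefore score only slightly higher, leaving students to decide that the sequencing was wrong. There's no dependable factor for predicting the shrinkage.

Transient poly(A) reporters can obscure real line differences even when site strength and inhibitors have their proper effects, whereas integrated copies can reveal them. Start a month before class, making three piggyBac pools per line with a doxycycline-inducible reporter, and likewise for a control with no proximal site. Select for about two weeks. Have students induce on Monday and subtract the control's median log2(RFP/GFP) on Wednesday. The proximal-favouring line should score higher, but confirm that before printing the sheet.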